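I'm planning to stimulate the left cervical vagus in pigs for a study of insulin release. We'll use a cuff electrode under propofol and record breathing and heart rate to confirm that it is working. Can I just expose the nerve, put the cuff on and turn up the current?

Look for the sympathetic trunk first. In rhesus macaques it runs beside the left vagus, sometimes merged, so one cuff can capture both, and weak evidence suggests this can raise heart rate. With the trunk excluded, macaques under propofol breathe more slowly from about 1 mA during 30-second trains, with little cardiac change. That anatomy and response may not carry over to pigs, so trace the nerves and measure your own threshold. Separate any adjoining trunk before cuffing, delicately opening the sheath only if they are merged. If heart rate increases, inspect the cuff, reseat it and stimulate again.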